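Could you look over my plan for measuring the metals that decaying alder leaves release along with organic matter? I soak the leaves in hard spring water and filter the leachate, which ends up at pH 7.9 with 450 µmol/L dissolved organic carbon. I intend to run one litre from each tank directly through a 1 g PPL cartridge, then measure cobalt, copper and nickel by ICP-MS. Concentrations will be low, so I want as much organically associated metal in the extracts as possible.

Add one step, which is to adjust the filtered leachate to pH 2 with trace-metal-grade HCl. At 7.9, most ligands carry a charge, so they and their metals would run to waste. Protonating them improves retention by more than enough to offset the complexes that acid breaks. In river water, expect roughly four times the carbon and cobalt, and about twice the copper and nickel.

1. Save some filtrate for carbon and total metals, then acidify the rest and confirm its pH.
2. Wash the sorbent with methanol followed by 0.01 M HCl, and apply your litre slowly.
3. Flush with two cartridge volumes of that dilute acid, dry with nitrogen, and collect at least 5 mL of methanol eluate, weighing it.
4. Evaporate a portion fully, take it up in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes.

Those gains are not established for leaf leachate, so first compare blank-corrected replicates from one tank at both pH values. Describe your results as metal extractable by PPL at pH 2, since the original complexes may have changed.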